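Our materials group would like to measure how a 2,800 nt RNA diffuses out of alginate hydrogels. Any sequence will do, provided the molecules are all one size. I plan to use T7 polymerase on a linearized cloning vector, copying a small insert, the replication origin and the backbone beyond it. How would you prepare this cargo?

Check for a shorter RNA before loading any hydrogels. T7 transcripts can end inside an origin, as roughly half do on a pJET1.2 derivative, so your vector needs testing.

Cut separate samples just before the origin and at two sites beyond it, then compare DNase-treated transcripts on a denaturing gel. If you see only run-off, proceed. If both longer templates share a short band mapping inside the origin, and the early cut removes it, first try a longer insert or an origin-free template, checking that RNA too. Failing redesign, gel-purify the full-length cargo.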